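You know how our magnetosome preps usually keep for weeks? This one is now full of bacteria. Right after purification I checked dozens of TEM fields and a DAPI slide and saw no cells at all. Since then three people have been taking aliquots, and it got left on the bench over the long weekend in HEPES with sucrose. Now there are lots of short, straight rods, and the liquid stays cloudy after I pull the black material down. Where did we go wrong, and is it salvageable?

Most likely a contaminant got in during aliquoting, then grew on the sucrose over the warm weekend. Short, straight rods that stay suspended on the magnet don't fit surviving Magnetospirillum. Contaminated buffer is the next possibility, followed by a few organisms carried through purification, since clean microscopy doesn't establish sterility.

To check, plate about 100 µL each of the buffer stock and any untouched aliquot on LB or R2A, with the cloudy prep as a positive control, and leave them at 28 to 30 °C for two or three days. Growth from the buffer implicates the stock, growth from the untouched aliquot with clean buffer points to purification, and growth from neither points to handling.

The crystals are probably fine, but the membranes and proteins may be degraded. I'd make a fresh prep for protein, binding, cell or animal work, particularly as washing won't reliably remove endotoxin. For crystal imaging or demonstrations, a rescue is worth trying:

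- Collect the particles on the magnet and discard the cloudy liquid as biological waste.
- Wash five to ten times in cold, sterile 10 mM HEPES with 1 mM EDTA at pH 7.4, changing tubes a couple of times.
- Recheck with DAPI and TEM. If rods remain, pellet the particles through a sterile 60% sucrose cushion and wash again.
- Use the material promptly, because survivors can regrow.

Next time, wash out the sucrose before fridge storage, use freshly filter-sterilised buffer, and split the prep aseptically into single-use aliquots at 4 °C. For longer storage, freeze aliquots at −80 °C with sucrose or glycerol, after checking that one survives thawing well enough for your assay. Don't filter the prep itself, as you'll lose much of it on the membrane.

Let the other three users know, since their aliquots may be contaminated too, especially any taken after the weekend.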